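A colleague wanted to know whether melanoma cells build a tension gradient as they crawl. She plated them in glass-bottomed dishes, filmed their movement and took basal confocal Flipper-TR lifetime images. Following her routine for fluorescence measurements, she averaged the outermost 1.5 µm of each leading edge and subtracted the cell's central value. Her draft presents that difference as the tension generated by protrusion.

This subtraction cannot support the claim, because even retracting edges read high in their outer 1–2 µm. Unattached membrane, about 0.25 ns above attached membrane, probably contributes there, and the bias can match the real signal.

She should plot lifetime against edge distance, discard the width over which the pooled rear profile settles (initially 2–3 µm), and fit a line from there to about 10 µm. A sustained decline at the front with a flat rear would support her interpretation. The cutoff is approximate, so the slope should also withstand moving it 1 µm inward.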